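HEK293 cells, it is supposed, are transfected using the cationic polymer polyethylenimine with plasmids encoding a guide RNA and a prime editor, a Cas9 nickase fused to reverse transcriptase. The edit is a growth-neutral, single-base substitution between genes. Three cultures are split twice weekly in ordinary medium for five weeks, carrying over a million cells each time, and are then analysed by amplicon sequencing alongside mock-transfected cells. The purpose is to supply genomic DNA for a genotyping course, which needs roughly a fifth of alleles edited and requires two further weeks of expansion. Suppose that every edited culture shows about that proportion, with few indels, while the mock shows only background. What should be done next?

A fifth of alleles edited is what the course needs, so the question is whether that proportion will hold for another fortnight. Could editing still be going on? HEK293 cells double about every day to day and a half, so five weeks gives some 23 to 35 doublings, diluting the plasmids at least several millionfold. Ordinary HEK293 cells lack the large T antigen that would support replication of common vectors, and the editor protein and guide RNA turn over. Rare cells may have integrated working copies of both components, but without selection they should be too few to move the total appreciably.

Might edited cells be outgrown instead? The substitution is neutral, and any handicap from polyethylenimine or editor expression would have acted mainly in the first week or two. Its effect is already included in the five-week measurement. Chance loss looks negligible too. With a million cells carried over, the sampling error per split is roughly the square root of 0.2 times 0.8 divided by a million, or 0.04 percentage points. Four more splits make that about 0.08 points. Unequal growth among lineages will add something, but three cultures agreeing argues against a clone taking over, and a class could tolerate a shift of several points.

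Is the measured fraction really in the genome? Leftover guide plasmid carries the edit in its short template, but it has been diluted away and would not normally contain both genomic primer sites. Sequencing errors or a pre-existing variant would also appear in the mock, which shows only background. After so many rounds of replication, mismatched editing intermediates will have resolved into ordinary inherited alleles, and the scarcity of indels means students should see essentially two versions of the locus.

I am confident that the proportion will stay close enough for teaching. Expand the cultures for the two further weeks as planned, extract the genomic DNA and supply it to the course.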